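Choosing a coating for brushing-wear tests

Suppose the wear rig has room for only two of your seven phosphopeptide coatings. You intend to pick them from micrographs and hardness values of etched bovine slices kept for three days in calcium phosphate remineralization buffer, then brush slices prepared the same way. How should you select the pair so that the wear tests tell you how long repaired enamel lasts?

**Risk:** You may exclude the best coating and spend rig time brushing disordered deposits. Two related peptides are known to give disordered mineral on bovine enamel after three days in buffer while producing ordered repair in artificial saliva. That may or may not extend to your seven.

**Action:** Grow the layers in commercial artificial saliva for both selection and brushing. After coating for 12 hours with 25 µM preassembled peptide, incubate for six days at 37 °C with a daily change. Include uncoated and unmodified-peptide slices, and ideally a known performer. Check cross-sectional order by electron microscopy, and compare nanoindentation hardness with etched-only and sound references. Replicate well, as the scatter is wide.

**Cause:** This remains uncertain. One untested suggestion is that spontaneous precipitation overpowers the ordering effect. Another is that the buffer is missing modifiers such as polymers or magnesium. Thinning or supplementing it would be an experiment in itself, whereas using saliva does not depend on knowing the cause.

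**Decision:** Among the coatings that form compact, ordered layers in saliva, send the two with the best hardness recovery to the rig.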